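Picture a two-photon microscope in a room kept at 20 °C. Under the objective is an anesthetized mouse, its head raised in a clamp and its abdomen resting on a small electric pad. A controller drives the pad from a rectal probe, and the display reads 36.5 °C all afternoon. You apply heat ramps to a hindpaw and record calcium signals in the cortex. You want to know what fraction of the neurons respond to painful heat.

You may feel that the display settles the matter of temperature. But think about what the controller has to do. Heat escapes from almost the whole mouse, and whatever metabolism cannot supply must come in through the abdomen. Roughly, contact temperature minus core temperature equals heat loss minus metabolic heat, all divided by the product of contact area and conductance per unit area. Cool the room or shrink the contact, and the pad gets hotter.

With heating only from below, the interface can reach the mid-forties while the back sits around 35 degrees. Heat nociceptors start firing at about 40 to 42. So you might be applying noxious heat all afternoon, and that may dampen the paw response through diffuse noxious inhibitory control.

How hot your own pad runs is something you have to measure. First, calibrate some thin probes on the rig. Next, with the mouse positioned and its core stable, slide one between the skin and the pad, right over the heating element. That is the reading that matters most. Measure under the mid-trunk and chest too, then the back, scalp and air. Keep the numbers separate, because an average will bury the hot spot.

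If any contact exceeds about 39 degrees, enclose the stage and warm the air to about 36. Simply turning down the pad would chill the animal. Ideally, put the mouse on a grid, with the floor and walls heated independently. Confirm that rectum, back and belly all stay within half a degree of target. Finally, compare those readings with your stimulus measured at the paw, which may be cooler than its setting.

For old recordings, recreate the setup and measure it, or disclose that skin temperature is unknown and could be a confound. Remember that receptors may be cooler than the interface, and that nobody can promise you larger signals. To find out, compare both warming arrangements yourself.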